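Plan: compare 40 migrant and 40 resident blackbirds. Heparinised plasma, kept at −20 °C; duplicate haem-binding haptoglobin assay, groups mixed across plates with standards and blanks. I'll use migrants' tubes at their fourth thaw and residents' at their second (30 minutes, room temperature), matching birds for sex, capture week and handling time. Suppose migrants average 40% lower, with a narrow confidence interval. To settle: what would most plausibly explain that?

We have thaw count perfectly aligned with migratory status, so let's ask what two extra thaws would have to do. To leave 60% of the signal, each must remove about 23%, since 0.77 squared is roughly 0.6. Haptoglobin is a sturdy, disulphide-stabilised plasma protein, cushioned by roughly 30–40 mg/mL of other protein. We are adding one hour at room temperature for a molecule that normally circulates at about 41 °C, with protease inhibitors all around it. As a rough estimate, we might lose zero to a few percent per cycle. Even a pessimistic 5% gives us only about 10% overall.

Could the colour readout mislead us instead? Haemolysis interferes with haem-binding assays, and fattening migrants may have cloudier plasma. But we would need a consistent shift of roughly 0.1 mg/mL against a baseline of a few tenths. Turbidity adds absorbance, which would tend to raise the migrants' readings, and rethawing separated plasma leaves essentially no red cells to burst. With matched handling, we have little reason to expect that much haemolysis in just one group. Reagent saturation is unlikely at baseline concentrations and would compress the gap anyway.

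So we would most plausibly be seeing a real difference, with migrants carrying less circulating haptoglobin-like activity than residents and the extra thaws contributing little. That could reflect lower investment in baseline innate immunity during migration or more ongoing inflammation among residents, which this assay alone cannot separate.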